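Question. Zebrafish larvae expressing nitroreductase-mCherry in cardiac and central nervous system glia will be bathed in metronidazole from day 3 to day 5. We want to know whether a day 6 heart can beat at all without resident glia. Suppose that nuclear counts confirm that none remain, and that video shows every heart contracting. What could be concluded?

Model answer. The treatment reaches two susceptible populations, while the question concerns one. This misleads when a change caused by losing one population is credited to the other. A faster heartbeat, for example, could reflect brain damage. Studying rate would therefore call for caudal vein injection, which can deplete cardiac glia without detectable retinal loss, probably because the heart meets the dose before it disperses.

Here, however, no change is being attributed to anything. The bath may well kill brain glia, but a heart that contracts without its own glia shows that contraction is possible without them. Keep the bath and its vehicle control, and conclude that resident glia are not indispensable for beating at day 6.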